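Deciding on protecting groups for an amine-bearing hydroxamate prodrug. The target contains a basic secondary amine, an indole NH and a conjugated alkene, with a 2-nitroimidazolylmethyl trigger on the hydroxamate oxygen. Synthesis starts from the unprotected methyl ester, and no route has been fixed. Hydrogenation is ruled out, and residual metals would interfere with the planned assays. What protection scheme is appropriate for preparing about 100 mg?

I'd put Boc on both the secondary amine and the indole, install the trigger late by alkylating the hydroxamic acid, and remove both groups with acid. That blocks the competing alkylation sites without hydrogenation or transition metals, and the alkene and trigger should tolerate the deprotection. Don't plan on direct coupling to the aminooxy trigger, because O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine is unstable.

Treat the ester with about 2.5 equivalents of Boc anhydride in THF, adding triethylamine if it's a salt. Let the amine react first, then add 0.1 equivalent of DMAP for the indole. Hydrolyse with lithium hydroxide in aqueous THF, with methanol if needed, avoiding heat because indole Boc is base-labile. If it won't survive, hydrolyse with only the amine protected and carry the free indole forward.

Activate the acid with 1.5 equivalents of carbonyldiimidazole in dry THF for an hour, then stir overnight with 2 equivalents of hydroxylamine hydrochloride. If conjugate addition interferes, couple with O-THP-hydroxylamine using EDC and HOBt, and remove THP selectively with catalytic tosic acid or PPTS in methanol, monitoring closely.

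Deprotonate with 1.0 to 1.1 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes, add about one equivalent of the nitroimidazolylmethyl chloride and let it reach room temperature, stopping before dialkylation builds up. Sodium hydride in DMF can run away, so keep batches small and never heat them. Potassium carbonate is a milder base to try. The hydroxamic acid is much more acidic than the indole, so this may also work with the indole unprotected. Pilot it either way and confirm O-alkylation by NMR.

Finish with about 20% TFA in dichloromethane, testing a few milligrams first. Indole Boc comes off more slowly, and an intermediate 44 mass units high usually decarboxylates on standing in aqueous solvent. Use a scavenger such as triisopropylsilane or thioanisole to limit tert-butylation, and avoid triethylsilane, which can reduce indoles. Purify by reverse phase and lyophilise, protected from light.

If acid damages the product, switch to Fmoc on the amine, installed after ester hydrolysis, with the indole left free. It may not survive alkylation, so test that step with a mild base first.

For 100 mg, start with 1.5 to 2 g of ester. Limit the free hydroxamic acid's contact with ordinary silica, where it picks up iron.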